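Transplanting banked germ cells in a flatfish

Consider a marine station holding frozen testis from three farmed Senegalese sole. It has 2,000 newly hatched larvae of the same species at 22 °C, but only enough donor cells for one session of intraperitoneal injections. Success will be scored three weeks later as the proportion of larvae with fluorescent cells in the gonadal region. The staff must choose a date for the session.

Convention favours the youngest injectable larvae, whose immunity is immature, but in sole this can forfeit over half the attainable incorporation. The station should inject as metamorphosis starts, about 10 days after hatching. Staff should examine larvae daily and select those near 5.2 mm, accepting early eye migration and excluding settled fish. Roughly a quarter should incorporate cells, with far fewer at earlier or later stages, possibly because the gonad is only briefly receptive. Evidence for the precise peak is limited, and trying nearby days in later spawns can refine it.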